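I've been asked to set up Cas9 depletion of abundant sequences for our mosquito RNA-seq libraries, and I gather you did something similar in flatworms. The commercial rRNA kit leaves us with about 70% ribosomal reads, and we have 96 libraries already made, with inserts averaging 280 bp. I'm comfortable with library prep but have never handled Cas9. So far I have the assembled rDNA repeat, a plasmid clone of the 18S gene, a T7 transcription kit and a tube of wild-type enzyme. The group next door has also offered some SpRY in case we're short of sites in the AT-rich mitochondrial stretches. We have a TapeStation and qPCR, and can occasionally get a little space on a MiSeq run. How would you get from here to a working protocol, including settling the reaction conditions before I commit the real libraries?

I haven't done flatworm experiments myself, but I'd use DASH, which cuts finished libraries. Wild-type Cas9 should suffice. SpRY is more easily tied up by non-target DNA, so reserve it for abundant stretches lacking NGG sites and test it separately.

Map existing reads to the rDNA and mitochondrial genome, then design guides every 50 to 100 bp across abundant regions, excluding mRNA matches. Transcribe them from pooled oligos.

Check activity on linearised 18S plasmid, then optimise on spare library, since complex, fragmented DNA can leave more target uncut than an equal mass of plasmid. This may matter little at nanogram inputs, but recheck depletion if you scale up. Preassemble Cas9 with twofold excess guide and try 100, 1,000 and 5,000 RNPs per fragment on 1 ng for two hours at 37 °C. Treat with proteinase K, bead-clean and amplify minimally.

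Compare rRNA to mRNA ratios by qPCR against a no-Cas9 control, then confirm by MiSeq that gene counts are preserved. Process the 96 in pools if uniquely dual-indexed.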